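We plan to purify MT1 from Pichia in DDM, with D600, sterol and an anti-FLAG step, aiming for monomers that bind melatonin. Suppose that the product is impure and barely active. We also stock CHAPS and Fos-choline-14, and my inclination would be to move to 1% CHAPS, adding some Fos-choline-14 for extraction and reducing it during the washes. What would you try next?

Combining those two is sensible, but your version treats the stronger agent as a temporary aid and leaves the weaker one in charge. Where each agent corrects a defect of the other, phasing one out invites the defect that it was correcting.

Fos-choline-14 on its own gives MT1 monomers without activity. CHAPS on its own gives activity in oligomers, which are probably incompletely solubilised complexes with lipid. Mixtures with a four- to fivefold excess of CHAPS return to oligomers or aggregates. You could easily decide that mixing had failed too, and abandon a pair that works.

Reverse the emphasis. Extract for five minutes at room temperature with 0.25% Fos-choline-14 and only 0.1% CHAPS, then spin at 100,000 × g for 45 minutes. Keep both at 0.1% through the washes, elution and size exclusion, so there is always at least as much Fos-choline-14 as CHAPS by weight. Even well short of its critical micelle concentration, CHAPS preserves binding. Collect the monomer fractions and measure saturation binding, expecting a Bmax near 1,700 pmol/mg.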